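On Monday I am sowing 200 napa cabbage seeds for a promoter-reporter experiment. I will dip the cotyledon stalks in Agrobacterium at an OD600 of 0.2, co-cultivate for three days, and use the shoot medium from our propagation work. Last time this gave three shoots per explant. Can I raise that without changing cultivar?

Act on Monday by sowing onto medium containing 50 µM tenoxicam, then stop the treatment when you cut. Agrobacterium depresses shoot formation, and this immune suppressant might bring your three shoots to about four. Waiting until co-cultivation or shoot induction forfeits the benefit. It is not established across cultivars, so sow some seed with solvent only.

Your propagation medium may also be low in NAA, because infection increases the requirement. Compare the current dose with several higher doses on dipped stalks, at constant cytokinin, and choose by shoots per explant.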